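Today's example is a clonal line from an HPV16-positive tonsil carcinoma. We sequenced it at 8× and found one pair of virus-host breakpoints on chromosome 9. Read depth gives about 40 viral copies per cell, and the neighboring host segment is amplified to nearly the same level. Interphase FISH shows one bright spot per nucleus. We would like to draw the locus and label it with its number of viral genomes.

You probably want to draw forty repeats of virus, host, virus, host. But imagine that the cell also carries viral genomes joined directly head to tail. However long that array grows, it has only two host junctions, which 8× sequencing can miss. Its FISH spot may be faint or merge with its neighbor, and depth estimates are loose enough to agree anyway. Nobody knows how often tumors carry both arrangements, so we divide up the copies before drawing.

First, cut the DNA with an enzyme that cleaves HPV16 once, and probe a Southern blot for virus. Alternating repeats give junction bands predictable from our breakpoints, whereas head-to-tail repeats give 7.9 kb. So do episomes, which you detect with a separate noncutting digest. Multiply forty by the junction bands' share of the signal to estimate the copies in alternating repeats.

Next, comb DNA from the same passage, counterstain it, and probe virus and flank in different colors. Classify about a hundred virus-positive fibers, including those with no flanking color. Because fibers break, compare your highest alternating repeat counts with the blot estimate. Now you can label your drawing.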